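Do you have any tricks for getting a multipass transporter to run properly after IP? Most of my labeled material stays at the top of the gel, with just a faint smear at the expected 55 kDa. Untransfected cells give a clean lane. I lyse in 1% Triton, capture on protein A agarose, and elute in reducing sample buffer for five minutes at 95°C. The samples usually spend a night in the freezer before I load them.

Stop boiling it. Multipass membrane proteins often aggregate irreversibly in SDS at 95°C, which gives just this pattern. Elute instead at 37°C for 20 to 30 minutes with occasional mixing, in 2x sample buffer containing 4% SDS and 100 mM fresh DTT. Spin, take the eluate off the beads and load it that day.

Freezing is the next suspect, as it can worsen aggregation. To separate the two, split one IP into portions eluted at room temperature for 30 minutes, 37°C for 30 minutes and 95°C for five. Run half of each immediately and half after a night in the freezer. If you must store samples, use minus 80°C and rewarm to 37°C until the SDS has dissolved. Count or re-extract the spent beads once, too, to check that gentle elution releases your protein.

If it still sticks at the top, it may be aggregating earlier, in the Triton. Try lysing in 1% dodecyl maltoside and washing in 0.05 to 0.1%, keeping everything cold. Clear the lysate hard before adding antibody, ideally at 100,000 g for 30 minutes. Including 10 to 20 mM N-ethylmaleimide during lysis prevents stray disulfides from forming. For a stubborn case, add 6 to 8 M fresh urea to the sample buffer, stay at or below 37°C, and use an 8 to 10% or gradient gel.

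Once it enters the gel, don't be surprised by a band around 40 to 50 kDa, since hydrophobic transporters often run fast. A remaining broad smear may be glycosylation, which PNGase F should collapse, but skip the boiling step in the enzyme's protocol. Your unlabeled antibody heavy chain also runs near 50 to 55 kDa and can distort the radioactive band, so use less antibody or crosslink it to the beads if the band looks squashed.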